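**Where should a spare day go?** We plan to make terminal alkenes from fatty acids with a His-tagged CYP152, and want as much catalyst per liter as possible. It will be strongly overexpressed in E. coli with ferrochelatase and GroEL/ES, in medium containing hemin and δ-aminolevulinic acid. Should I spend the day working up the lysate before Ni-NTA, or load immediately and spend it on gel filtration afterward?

**Best answer:** Your second route treats the catalyst as finished when the cells are harvested. A heavily expressed protein can be soluble and yet lack its cofactor, even in a well-fed culture. Polishing removes other proteins, but puts nothing into vacant active sites.

With a CYP152 grown your way, about half the molecules may have no heme. Why is unknown. You could get a beautiful single band, see modest alkene production per milligram, and blame the enzyme's chemistry.

Spend the day on the lysate, and use it for a hemin incubation. This can bring occupancy to about 75% and give around 1.5 times the holoenzyme, even allowing for overnight losses.

Spin out the debris, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, and spin again. Add 0.02 mg hemin per mg of total protein, so 50 mL at 18 mg/mL takes 18 mg. Leave it for 16 hours; I'd suggest gentle mixing at 4 °C in darkness. Remove the precipitate, then run Ni-NTA and desalt, which also clears the surplus hemin.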